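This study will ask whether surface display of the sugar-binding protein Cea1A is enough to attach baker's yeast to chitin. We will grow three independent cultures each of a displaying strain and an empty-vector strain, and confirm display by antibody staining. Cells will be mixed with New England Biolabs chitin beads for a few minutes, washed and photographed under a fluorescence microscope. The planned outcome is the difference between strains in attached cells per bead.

The primary comparison will use beads partially digested with chitinase. In a brief assay, Cea1A-displaying baker's yeast fail to adhere specifically to these beads as supplied, but bind efficiently after digestion. An analysis resting on untreated beads would therefore reject a working binder despite confirmed display.

**Bead preparation.** We will reserve an untreated portion and digest the remainder with mixed endo- and exochitinases from *Trichoderma viride*. Because the dose and duration are not settled, we will begin with 0.1–1 mg/mL enzyme at pH 6 and 25 °C, sampling at 15, 60 and 240 minutes. Beads will then be washed to remove released sugars, which could compete for Cea1A.

**Binding.** Both strains will be tested on untreated beads and on each digest. Fluorescently stained cells will be suspended in SC-4 yeast medium with 10 mM CaCl₂ and mixed 3:1 with beads. To 200 µL of mixture we will add 1 mL of the same medium, invert, and incubate for two minutes. We will invert again, allow ten seconds of settling and remove the supernatant. This wash will be repeated once.

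**Scoring.** We will count beads, attached cells and free cells in ten fields per sample, and calculate attached cells per bead for each culture. Cea1A also clumps cells, so cells that merely stick to one another will not count as attached. On suitably digested beads, nearly all displaying cells remaining should be attached, with little adhesion by the empty-vector strain.

**Decision rules.** If empty-vector cells also bind, we will reduce background before interpreting the counts. If no preparation binds displaying cells, we will vary digestion and check display, calcium and binding to a defined ligand bearing N-acetylglucosamine (GlcNAc), chitin's building block. If digested beads selectively capture displaying cells and free GlcNAc competes, we will report sugar-specific adhesion to partially digested chitin.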